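A kinesin motor trailing three kilobases of DNA feels almost no drag, yet it can appear to stay on its microtubule longer than a bare motor. Probably the cargo slows its escape, so that it rebinds unseen. Ruling out an attachment's obvious effect does not rule out its other effects.

Exercise.

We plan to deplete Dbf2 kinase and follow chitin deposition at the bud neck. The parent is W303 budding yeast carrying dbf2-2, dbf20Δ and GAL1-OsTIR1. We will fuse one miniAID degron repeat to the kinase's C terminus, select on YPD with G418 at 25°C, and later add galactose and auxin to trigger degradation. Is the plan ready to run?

Solution. The plan treats an attachment as inert while its intended action is switched off. But added bulk can alter a protein's contacts at any time, and a weakened protein with no backup has little activity to spare.

Here the degron corresponds to the DNA, and withholding auxin is as incomplete a reassurance as negligible drag. The mechanisms differ, and so does the cost. Dbf2-2 is already temperature-sensitive, its partner in the job, Dbf20, is gone, and the tag probably takes it below what survival requires. There would be no cells to stain.

The plan is not ready. One or three C-terminal repeats kill this strain without auxin or galactose, so the short tag offers no protection. First introduce dominant CDC14-TAB6-1, which partly bypasses Dbf2 by loosening the nucleolar anchoring of Cdc14, and confirm it by sequencing. Then add 3×miniAID at 25°C. At 30°C, clones should grow on YPD and on galactose, but fail on galactose plus auxin. Carry the bypass in every chitin control.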